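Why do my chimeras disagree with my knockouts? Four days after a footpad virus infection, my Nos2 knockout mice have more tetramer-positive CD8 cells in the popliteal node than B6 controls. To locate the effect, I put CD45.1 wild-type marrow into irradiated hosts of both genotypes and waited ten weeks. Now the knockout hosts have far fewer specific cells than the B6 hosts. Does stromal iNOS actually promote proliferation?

You cannot conclude that yet. After irradiation, Nos2 knockout hosts may stop trapping lymphocytes in inflamed nodes, even though intact knockouts trap normally. Recruiting fewer precursors can flip your result.

The evidence is sparse, so test it directly. For each chimera type, divide geometric mean popliteal cellularity in infected mice by that in matching uninfected chimeras. Repeat for bystander lymphocytes, and for both unirradiated strains. Read tetramer counts as expansion only if swelling is comparable. If knockout hosts sit near one while the others swell, the stromal question remains open, and percentages will not rescue it.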